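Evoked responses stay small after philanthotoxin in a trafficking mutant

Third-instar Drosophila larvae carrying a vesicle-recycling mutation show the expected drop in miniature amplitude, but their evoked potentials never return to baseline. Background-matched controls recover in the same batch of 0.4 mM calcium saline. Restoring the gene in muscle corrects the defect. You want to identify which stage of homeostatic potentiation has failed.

Cause: This pattern arises either when potentiation is never induced or when it is induced but cannot be expressed in the recording bath. Some genotypes lose it entirely in low calcium yet compensate at physiological calcium. A muscle site of action cannot distinguish these cases.

Checks: Begin by raising calcium to 1.5 mM without altering magnesium. Measure toxin-treated and untreated muscles of both genotypes with two-electrode voltage clamp, which avoids nonlinear summation. Within each genotype, compare quantal content (mean evoked amplitude ÷ mean miniature amplitude). Full compensation doubles it when miniatures fall by half.

Then separate the two stages. Expose fresh preparations to toxin in 0.3 mM calcium, exchange the bath for 1.5 mM and record without delay, since induction can occur within seconds to minutes.

Interpretation: Full compensation after the exchange points to intact induction with calcium-sensitive expression. A persistent block, with working controls, shows a requirement at the concentrations tested but does not locate the stage. Both outcomes occur, so check each mutant individually.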